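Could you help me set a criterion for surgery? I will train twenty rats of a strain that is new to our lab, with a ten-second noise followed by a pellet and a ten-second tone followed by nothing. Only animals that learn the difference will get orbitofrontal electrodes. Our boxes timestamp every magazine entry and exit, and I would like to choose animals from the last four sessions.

The usual criterion is a cutoff on magazine time, and it can reject rats that have learned. On food discriminations, some rats separate the cues in entries or latency with little difference in time. Switching to entries alone misses others. Check whether your strain behaves this way too.

1. Score every trial for entries, percent time and ten seconds minus latency, using zero when there is no visit.
2. Calculate each rat's noise-minus-tone difference in each measure, once for odd trials and once for even trials.
3. If no mismatch recurs, select on your intended measure and report the other two.
4. If some rats twice lack the same measure's difference while showing another, z-score the measures within each rat and average them as a supplement. Prefer the rat's first principal component only if it distinguishes the cues better. How often that component passes true nonlearners is not established.

Any later claim that rejected rats learn less well will need its own independent test. For surgery, shortlist rats with a clear difference in the same raw measure across both halves, whichever measure it is, and report all three.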